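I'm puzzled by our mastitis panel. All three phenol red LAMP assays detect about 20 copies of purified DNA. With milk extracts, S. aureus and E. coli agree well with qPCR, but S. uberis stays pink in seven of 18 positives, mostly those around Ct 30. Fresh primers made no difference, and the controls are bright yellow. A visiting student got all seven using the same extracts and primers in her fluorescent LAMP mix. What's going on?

Most likely, milk carryover is buffering the pH change or slowing amplification, so weak S. uberis reactions make product without turning yellow. This can affect just one primer set despite equal limits on purified DNA, and strong controls won't reveal it. Fluorescent LAMP needs no pH drop.

Rerun the seven neat and diluted 1:5, alongside 100 copies spiked into water and negative milk extract. Add a LAMP fluorescent dye to your colour mix and monitor for 60 minutes, with blanks.

1. Fluorescence without yellowing means buffering or too little product. Clean up the extracts and elute in water.
2. Delay only with extract means inhibition. Dilute or clean up.
3. Late amplification even in water means a slow assay. Optimise temperature, or read at 45 minutes if negatives stay pink.

Then check each assay's limit in spiked milk against qPCR. Until S. uberis matches, confirm its pink results by qPCR or fluorescent LAMP. If misses persist, use her fluorescent mix for S. uberis.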